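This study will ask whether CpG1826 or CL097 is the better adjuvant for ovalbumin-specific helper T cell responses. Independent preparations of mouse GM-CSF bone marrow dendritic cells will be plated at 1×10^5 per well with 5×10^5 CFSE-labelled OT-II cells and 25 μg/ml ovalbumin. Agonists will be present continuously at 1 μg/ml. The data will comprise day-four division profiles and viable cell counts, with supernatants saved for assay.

**Primary endpoint.** Selection will rest on splenic OT-II counts eleven days after recipient mice receive 25 μg ovalbumin and 20 μg agonist in incomplete Freund's adjuvant, without inhibitors. Culture results will exclude neither candidate, because both suppress proliferation in these wells although CpG enhances expansion in vivo.

**Culture contrasts.** All conditions will be run in solvent, 40 μM L-NMMA, 10 μM indomethacin and the combination. For each preparation, the number of live divided cells with agonist will be expressed relative to antigen alone in the matching arm, since inhibitors also increase the reference response. The four ratios will be tabulated together with nitrite and prostaglandin E2.

**Interpretation.** We expect almost no division with agonist in solvent, and the greatest recovery with the combination. That pattern will not be taken as proof that nitric oxide synthase and cyclooxygenase both require inhibition, because an inadequate L-NMMA dose could also produce it. Mediator levels are not established predictors of adjuvant strength and will be descriptive only.

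**Decision rule.** Where culture and animal rankings disagree, we will adopt the animal ranking for this regimen.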